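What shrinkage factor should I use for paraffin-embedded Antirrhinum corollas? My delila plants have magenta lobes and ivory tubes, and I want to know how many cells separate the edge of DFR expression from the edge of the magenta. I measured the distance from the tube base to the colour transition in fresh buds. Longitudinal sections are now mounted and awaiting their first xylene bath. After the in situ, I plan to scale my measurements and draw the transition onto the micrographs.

Hold off on the xylene, because you may be able to see that transition directly. Antirrhinum anthocyanin can withstand fixation and embedding, only to be lost as you strip the paraffin and run the in situ. No single scaling factor will locate it to a cell, since corollas bend and shrink unevenly.

View the slides as they are, in brightfield. If the lobe epidermis is magenta and the tube is clear, take an overview and a junction close-up of each section without changing exposure or white balance. Label the files by slide position and confirm that they are usable before proceeding.

Once the DFR signal develops, reimage each junction. Superimpose the pairs on vascular bundles and distinctive cells, reserving some landmarks to estimate error. Mark each edge without looking at the other, then count the intervening epidermal cells in several buds. Offsets below your error are unresolved. A sense probe checks for residual colour.

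The positional accuracy of retained pigment has not been established, so verify it against fresh corollas before reporting a difference of two or three cells.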